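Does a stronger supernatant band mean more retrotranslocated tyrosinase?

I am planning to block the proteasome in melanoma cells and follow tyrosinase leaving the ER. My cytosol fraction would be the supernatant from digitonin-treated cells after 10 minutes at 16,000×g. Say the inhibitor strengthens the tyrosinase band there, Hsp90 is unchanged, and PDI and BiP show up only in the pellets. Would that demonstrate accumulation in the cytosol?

No, because the extra tyrosinase could still be in membranes. Small ones can stay afloat at 16,000×g without any PDI or BiP to give them away, so each band only caps how much free protein you extracted.

Take the treated and control supernatants through 100,000×g for 30 minutes at 4°C. Load the resulting fractions by equal cell equivalents and probe for ERGIC-53 too. You want Hsp90 left in solution, with no ERGIC-53, PDI or BiP. Claim a rise in soluble tyrosinase only if the increase survives this clearing.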